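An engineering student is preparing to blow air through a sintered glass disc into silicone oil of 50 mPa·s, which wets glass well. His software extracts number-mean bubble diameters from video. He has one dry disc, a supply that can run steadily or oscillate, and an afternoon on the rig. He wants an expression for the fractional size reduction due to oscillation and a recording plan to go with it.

Finish measuring the steady diameter S before letting a single pulse reach the disc. The reason follows from what each recording contains.

Oscillation produces a diameter O, so the desired reduction is R = 1 − O/S. It probably also sucks oil into the pores and narrows them. Subsequent steady flow therefore gives P = S(1 − c), where c may be about a quarter to almost a half.

An alternating schedule substitutes P for S and yields

R′ = 1 − O/P = (R − c)/(1 − c).

This is less than R. If R were one half and c one third, R′ would be only one quarter. Averaging cannot remove that bias, and c may persist for thirty minutes or until the disc is dried.

Accordingly, tune with the cell disconnected, and record stabilized steady and oscillatory blocks in that order, with similar durations and equal mean outlet flows. Require S − O to clearly exceed the drift extrapolated from the first block. The size of c is poorly established across rigs, so finish with a separate steady block and calculate c = 1 − P/S.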